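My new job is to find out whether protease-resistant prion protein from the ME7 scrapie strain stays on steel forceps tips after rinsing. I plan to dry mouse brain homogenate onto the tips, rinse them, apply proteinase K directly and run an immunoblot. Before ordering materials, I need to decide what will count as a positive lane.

I can't insist on the usual 6–8 kDa drop. RML6 dried onto 316L beads survives digestion as fainter bands at their original positions, so that rule would miss real contamination. ME7 on forceps could go either way. I need tips coated with uninfected brain, dried, rinsed and digested identically, with undigested partners throughout. The enzyme must erase their strong signal and shift undried infected homogenate, or I adjust the digestion and repeat. Once both checks pass, I will call any prion protein persisting on infected tips resistant, wherever it runs.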